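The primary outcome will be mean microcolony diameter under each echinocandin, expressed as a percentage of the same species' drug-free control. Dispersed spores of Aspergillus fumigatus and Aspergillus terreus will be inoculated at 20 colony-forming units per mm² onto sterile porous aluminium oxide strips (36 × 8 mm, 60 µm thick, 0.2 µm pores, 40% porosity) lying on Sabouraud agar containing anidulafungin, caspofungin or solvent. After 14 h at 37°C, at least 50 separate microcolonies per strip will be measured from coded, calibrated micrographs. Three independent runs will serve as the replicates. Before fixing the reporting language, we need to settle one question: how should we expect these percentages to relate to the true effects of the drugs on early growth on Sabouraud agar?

The percentages should be fair estimates of each drug's effect on early growth, so a value of 40% will mean that microcolonies reached about 40% of their untreated diameter.

This reading could fail if the strip starved or dried the fungus enough to alter its response to the drugs. However, the strip is only 60 µm thick, and its hydrophilic pores fill with medium by capillarity. Nutrients and drugs should cross that distance in roughly seconds to a minute, against 14 h of incubation, and the sparse microcolonies draw very little from the agar beneath. Any modest surface effect on germination or extension will be shared by the solvent control of the same species and will largely cancel in the ratio.

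The straightforward reading therefore holds. Results will be reported as the effect of each echinocandin on early microcolony growth on Sabouraud agar, giving diameter at 14 h as a percentage of control, with uncertainty calculated across the three independent runs.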